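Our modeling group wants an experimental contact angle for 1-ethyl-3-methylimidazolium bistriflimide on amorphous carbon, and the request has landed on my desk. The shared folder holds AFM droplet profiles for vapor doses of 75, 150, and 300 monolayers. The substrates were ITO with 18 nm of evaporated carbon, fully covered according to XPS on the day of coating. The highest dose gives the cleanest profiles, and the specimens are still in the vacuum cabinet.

A droplet's shape reflects the surface under it at the time of measurement, and an ionic liquid can change that surface by dislodging thin evaporated carbon. Coating-day XPS therefore cannot tell me what these profiles represent. Films about this thick on ITO can open by roughly 200 monolayers, and by 100 with some liquids, which makes my cleanest profiles the most doubtful.

1. I will get the specimens out and image the spaces between droplets, including pinholes, at 20,000–100,000× by SEM. Granular oxide, receding carbon, or minute droplets among big ones would flag damage.

2. I will check flagged sites for AFM steps close to 18 nm. Indium reappearing in XPS would add confidence, while a blank result could just mean that liquid covers the openings.

3. I will fill in the series at 25, 50, 100, and 200 monolayers and inspect those too. The conversion is h = [M/(N_A ρ)]^(1/3), using molar mass, Avogadro's constant, and density, or about 0.75 nm per layer. Separate bare ITO controls go into the chamber alongside, with undosed examples of both surfaces held back.

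4. I will reject disturbed areas and anything near the coating boundary, where carbon can be undermined and droplets on adjacent oxide can be enlarged.

5. I will measure carbon and ITO at the same dose, below the first damage. The 75-monolayer specimen may qualify if its images are sound. If nothing qualifies, I can offer only apparent angles on an altered surface until I repeat lower, and nobody should derive adhesion from them.

6. I will send roughness values and any sign of an initial continuous film, since the modelers may need to include a wetting layer.

I cannot simply correct the high-dose angle. The evidence is chiefly qualitative, and the likely bias toward ITO behavior has no measured size.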